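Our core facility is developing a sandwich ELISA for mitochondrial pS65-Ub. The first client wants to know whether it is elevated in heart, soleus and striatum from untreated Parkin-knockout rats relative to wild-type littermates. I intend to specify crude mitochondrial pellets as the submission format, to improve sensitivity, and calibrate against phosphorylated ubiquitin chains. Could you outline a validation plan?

A quick run on pellets could tell your client that nothing accumulates when the tissue actually contains an excess. In untreated parkin-null flies, pS65-Ub is plentiful in whole lysate, yet crude mitochondrial fractions barely distinguish mutant from control. The marked mitochondria might be thrown away during fractionation, or the mark might come off during the prep. Rat tissue need not behave the same way, but find out before fixing the submission format.

1. Mince each tissue from untreated knockouts and littermates on ice, and divide it into two matched portions. This pairing is the heart of the validation.

2. Lyse one portion directly in cold RIPA: 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, plus protease and phosphatase inhibitors. As a starting point, borrow the fly conditions of three 10-second bursts with 1.4 mm ceramic beads, cooling between bursts. Scale the volume to the tissue.

3. Rest on ice for 10 minutes. Centrifuge at 21,000 × g for 5 minutes, then centrifuge the supernatant for another 10.

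4. Put the other portion through your intended mitochondrial isolation.

5. For each tissue, blot 30 µg of both preparations from both genotypes on one membrane at one exposure. Include Pink1-knockout tissue to check the signal's identity.

6. Ask whether any knockout excess in lysate persists in the pellets. A detectable pellet signal is insufficient, and so is good recovery of a standard spiked in after isolation.

7. Check dilution linearity and spike recovery in the ELISA, since RIPA detergents can disturb antibody binding. Confirm that the plate reproduces any genotype difference on the blot.

If neither preparation shows a rise, report no detectable increase in that tissue. Develop the assay on direct lysates, and accept pellets only for tissues in which you have seen them preserve the difference.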